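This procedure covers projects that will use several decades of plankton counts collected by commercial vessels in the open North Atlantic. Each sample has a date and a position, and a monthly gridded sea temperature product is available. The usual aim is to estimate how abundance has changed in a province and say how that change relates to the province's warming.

1. Extract temperatures for the sampled cell-months and for the whole province from one product, so that only coverage differs.
2. Fit each with temperature = month effect + a × latitude + b × year. Both fits are needed because, in these waters, sampled temperatures can stay flat or fall during provincial warming despite those adjustments.
3. Compare b and its 95% interval, since constant offsets do not affect trends.
4. Use the regional rate where slopes agree. Where they differ, as you should expect for Drift and sub-Arctic plankton recorder data, report abundance trends for the samples only.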